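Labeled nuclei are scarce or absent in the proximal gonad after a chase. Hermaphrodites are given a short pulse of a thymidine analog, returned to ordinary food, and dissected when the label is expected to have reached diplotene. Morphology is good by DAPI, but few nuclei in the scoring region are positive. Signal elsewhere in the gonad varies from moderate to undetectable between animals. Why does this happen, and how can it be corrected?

Most likely the chase is too short, and the labeled nuclei have not reached diplotene. Only cells in S phase at the distal end incorporate the analog. They advance at roughly one row per hour in early prophase but then slow, so crossing mid-to-late pachytene takes about 1.5 times as long as that rate predicts. Transit also lengthens with age, lower temperature, sperm depletion and many meiotic mutations, so a published interval can easily miss. Dissect a series, for example at 24, 36, 48, 60 and 72 hours at 20°C, using tightly staged, well-fed animals. Mate older hermaphrodites to sustain oocyte production.

Weak or uneven uptake probably contributes, since timing alone would not explain entirely negative gonads. Animals feed inconsistently during a short pulse, especially after handling or during the L4 molt. Use young adults on a fresh lawn of labeled bacteria covering the plate, wash off ordinary food first, and extend the pulse to two to four hours. If a narrow pulse is essential, try soaking in about 0.5 mM EdU.

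Detection is the third possibility. For EdU, prepare the ascorbate additive fresh, permeabilize thoroughly and repeat the click reaction if needed. For BrdU, optimize DNA denaturation. Good DAPI staining does not show that either method worked. Less often, the chase is too long, so the brightest nuclei have left as embryos and those behind them have diluted their label by division.

To distinguish these, fix some animals immediately after the pulse and stain them alongside the chased samples. Every gonad should have bright distal nuclei. Variation among animals on one slide points to uptake, while uniformly weak signal suggests detection or poorly labeled food. If this control is good, locate the leading edge of label after the chase. A front in pachytene calls for more time, whereas labeled embryos call for less. Estimate the extra time by dividing the remaining rows by about 0.8 rows per hour in mid-pachytene and 0.6 in late pachytene. Rates may differ in your strain, so bracket the estimate by a few hours.

If arrival remains too variable, label continuously and score the leading edge, provided the experiment does not require a single labeled sister.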